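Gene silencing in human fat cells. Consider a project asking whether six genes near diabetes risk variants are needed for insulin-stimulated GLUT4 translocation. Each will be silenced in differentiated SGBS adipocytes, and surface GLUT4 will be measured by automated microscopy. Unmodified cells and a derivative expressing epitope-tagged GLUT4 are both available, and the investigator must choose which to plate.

Measure endogenous surface and total GLUT4 in unmodified cells, using LM052 for surface staining because it outperforms LM048 in SGBS. The total separates protein loss from altered trafficking.

In mouse 3T3-L1 adipocytes, a reporter can largely miss knockdown effects despite modest expression, normal fractionation and normal Akt inhibitor sensitivity. Whether human cells share this problem is unknown. Before adopting the tagged derivative, check that Rab10 or Trarg1 knockdown lowers surface/total equally in both lines, and still retest important negatives in unmodified cells. For just six genes, plate the unmodified cells.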